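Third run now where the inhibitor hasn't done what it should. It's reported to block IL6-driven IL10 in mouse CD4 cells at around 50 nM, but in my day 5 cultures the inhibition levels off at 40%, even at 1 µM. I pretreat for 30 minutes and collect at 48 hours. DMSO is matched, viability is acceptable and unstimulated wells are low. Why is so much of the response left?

My best bet is that much of the IL10 no longer depends on the IL6 you add. By day 5, activated CD4 cells may already have an established IL10 programme, sustained by TCR signals and their own cytokines. A plateau at twenty times the reported concentration fits that better than poor potency. If your unstimulated wells lack both restimulation and IL6, they won't reveal it.

The causes I'd consider, in order, are these:

- Restimulation alone supplies the remainder. Include anti-CD3/CD28 without IL6, with and without inhibitor, and calculate inhibition of just the IL6-dependent increase. Your 40% could be all of it.
- The inhibitor arrives too late. If IL6 was present during priming, the cells may already be committed, with IL21 helping to maintain production. Treat from day 0, and check whether the report used fresh naive cells.
- Inhibition fades over 48 hours, or the compound's solubility limits exposure. Use a fresh stock, look for precipitate and redose at 24 hours.
- The target carries only part of the IL6 signal. If so, a higher dose won't help, and you'll need to block further upstream.

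To separate these, run one plate with restimulation plus or minus IL6, crossed with vehicle, 1 µM inhibitor, redosed inhibitor and an IL6 receptor blocking antibody at 10 µg/ml. Wash the cells well to remove carried-over IL10, and collect at 24 and 48 hours. In parallel wells, measure pSTAT3, or your target's own substrate, at 20 minutes and 24 hours.

If the antibody leaves the same residual IL10, the remainder is independent of ongoing IL6 signalling. If phosphorylation is never blocked, suspect the compound, whereas a rebound corrected by redosing points to lost exposure. If the target stays inhibited but the antibody does better, another branch is contributing.

Failing a clear answer, go back to sorted naive CD4 cells, add inhibitor before activation with IL6, and measure IL10 on day 3 alongside live cell counts.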